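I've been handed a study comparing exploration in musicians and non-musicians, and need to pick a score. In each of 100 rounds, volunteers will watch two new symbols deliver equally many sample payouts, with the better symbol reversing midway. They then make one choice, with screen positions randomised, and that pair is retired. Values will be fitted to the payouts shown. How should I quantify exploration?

Counting lower-value choices is the obvious approach, but a count that also grows with another trait would favour the group possessing it. In ordinary reversal tasks that trait is habit. People keep selecting their old favourite for dozens of trials after fitted values have crossed, and get labelled explorers.

For that to happen, they must have chosen the formerly better option repeatedly. These volunteers only watch until their single decision, and neither a symbol nor its position carries a practised advantage into the next round. There is no habitual favourite to return to.

I'll use the usual score, then. I'll take the fitted values just before each decision, calculate each volunteer's proportion of lower-value choices over the 100 rounds, and compare those proportions between groups.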